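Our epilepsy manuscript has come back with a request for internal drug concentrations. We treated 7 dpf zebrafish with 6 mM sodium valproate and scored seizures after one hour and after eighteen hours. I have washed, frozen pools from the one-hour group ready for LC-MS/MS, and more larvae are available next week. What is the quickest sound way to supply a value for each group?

Each tissue value reflects drug entering minus drug leaving, and both processes can change overnight in larvae with functioning livers and kidneys. Your one-hour result therefore cannot be extrapolated toward a plateau. It may be just 2–3% of the bath, with the overnight value nearer 1% or below, even if protection persists.

Measure both times directly, using at least six larvae per pool on three days. Add 5 min, 30 min, 3 h and 8 h to trace the curve. Findings vary across labs, so confirm any fall before reporting it.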